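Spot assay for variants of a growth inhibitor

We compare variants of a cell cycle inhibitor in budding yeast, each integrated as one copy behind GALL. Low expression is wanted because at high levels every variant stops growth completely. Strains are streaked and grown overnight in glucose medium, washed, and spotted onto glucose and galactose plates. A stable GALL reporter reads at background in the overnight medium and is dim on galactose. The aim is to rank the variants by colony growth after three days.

Keep GALL and run the ordinary assay. GALL causes trouble when cells wait in raffinose, where repression rests on Gal80 and it leaks more than full-length GAL1. These cultures stay in glucose until plating, so Mig1 also represses the promoter, and the reporter has already been checked in that medium.

1. Grow each variant and an empty-vector control in glucose, which keeps the inhibitor off.
2. Wash the cells in sterile water, because carried-over glucose delays induction.
3. Adjust all suspensions to the same density and make tenfold serial dilutions, so that spots are comparable.
4. Spot equal volumes on both plates. The glucose plate shows whether similar numbers of viable cells were loaded.
5. Incubate the plates together and photograph them after three days. Compare each variant with the control on the same galactose plate, since all strains must adapt to the new sugar.
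6. Repeat with independent transformants to confirm the ranking.

Changing to GAL1 would sacrifice the low expression that lets you tell these variants apart.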